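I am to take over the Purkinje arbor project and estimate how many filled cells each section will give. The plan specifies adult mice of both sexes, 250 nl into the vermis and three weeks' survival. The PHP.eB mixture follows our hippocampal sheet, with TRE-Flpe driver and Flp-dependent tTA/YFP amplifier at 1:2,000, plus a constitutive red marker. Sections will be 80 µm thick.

What bothers me is that the dose was settled in one population and will be applied to another. Cells differ in how much input they need, and those below threshold look just like cells that cannot respond. Embryonic neurons on stripes of guidance protein do this: a coating that repels one population leaves another evenly spread, although the second gathers on stronger stripes.

My equivalent of the coating is the driver, whose leaky Flpe has to start the feedback loop. So I expect plenty of red and next to no yellow, and I could easily write the method off for cerebellum.

The analogy won't give me the dose. It is simply a known fact that Purkinje cells label sparsely around 1:30, needing 30–300 times more driver than CA1, probably through differences in copy number, promoter activity or leakiness.

I'll pilot 1:10, 1:30 and 1:100 with replicates. The amplifier stays at 60% of each mixture, because switching falls off nonlinearly as genomes become scarce. At 1:30 I'd expect roughly a tenth of infected Purkinje cells, sometimes only one or two per section. That estimate rests on few animals, so I'll count yellow among red cells before promising a yield.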